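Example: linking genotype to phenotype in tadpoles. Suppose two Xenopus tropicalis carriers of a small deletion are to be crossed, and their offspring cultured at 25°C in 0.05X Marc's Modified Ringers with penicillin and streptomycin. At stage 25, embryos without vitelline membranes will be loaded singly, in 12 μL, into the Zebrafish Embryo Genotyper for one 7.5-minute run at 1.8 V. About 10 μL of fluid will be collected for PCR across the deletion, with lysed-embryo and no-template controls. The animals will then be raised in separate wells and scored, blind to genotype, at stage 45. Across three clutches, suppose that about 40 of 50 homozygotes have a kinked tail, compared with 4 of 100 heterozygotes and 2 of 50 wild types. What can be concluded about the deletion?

Vibrating a bare stage 25 embryo on a rough surface could injure it and bend the developing tail. However, every genotype gets the same treatment, and your wild types and heterozygotes put the background from all causes at about 4%. To explain 80%, injury would have to strike homozygotes selectively, which would itself be an effect of genotype. Such fragility is possible, but much less likely than an ordinary developmental defect.

The small DNA samples could also suffer allele dropout or carryover. Your 50:100:50 ratio is just what this cross should give, which argues against substantial miscalling or selective death of homozygotes. Occasional errors would tend to weaken the association.

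A closely linked mutation could travel with the deletion, particularly since these clutches share parents, although nothing here points to one.

You can conclude that homozygosity for the deletion is strongly associated with a kinked tail at stage 45, and that the deletion very probably causes a recessive defect with roughly 80% penetrance under these conditions. Heterozygotes look like wild types, and the extraction does not account for the difference. Rescue or an independent allele would formally tie the defect to the gene.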